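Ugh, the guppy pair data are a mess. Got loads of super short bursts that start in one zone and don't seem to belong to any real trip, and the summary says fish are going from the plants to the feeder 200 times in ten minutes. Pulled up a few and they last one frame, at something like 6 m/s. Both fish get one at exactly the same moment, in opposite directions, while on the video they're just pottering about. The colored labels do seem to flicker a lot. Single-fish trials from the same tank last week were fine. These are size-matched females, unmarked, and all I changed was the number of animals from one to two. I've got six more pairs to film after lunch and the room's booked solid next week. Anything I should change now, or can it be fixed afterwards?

Those are almost certainly identity swaps. The tracker exchanges the labels, so each fish appears to leap to the other's position, creating false trips. Go ahead and film, keeping the raw video, because much of this is fixable afterwards.

Before lunch, record a two-minute test. Turn on any identity-preserving option and limit movement between frames to the equivalent of about 1.5 m/s (5 cm at 30 fps). Use your best resolution, a fast shutter and even lighting, and remove reflections. Keep the tank layout the same for comparability. I wouldn't mark the fish today, as handling could alter their behavior.

Afterwards, find the simultaneous jumps, exchange the labels from each one onward, and recalculate trips. Just deleting the bursts leaves the fish mislabeled. Swaps when they're close together won't show as jumps, so review crossings by eye, or retrack with idtracker.ai or TRex, which are designed for unmarked animals. Check one trial against a hand count.

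Identity may still be lost when both fish hide in the plants. In that case, report trips and zone time per pair, which is your unit of replication anyway. If you need to know who is who, film each female alone for a minute in the same setup after her trial, as a reference for matching.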